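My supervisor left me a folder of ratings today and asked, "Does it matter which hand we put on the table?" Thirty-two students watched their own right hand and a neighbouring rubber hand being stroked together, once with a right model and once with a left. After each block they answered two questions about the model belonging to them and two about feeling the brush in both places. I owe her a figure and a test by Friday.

My first impulse is to average all four answers, but they measure different things. With the real hand in view, a left model can feel less like one's own while the brush is still felt on both hands. Two nearly flat touch items would halve the mean difference and contribute their own noise, possibly burying the effect.

Before opening the files, I will therefore commit to ownership as the primary outcome, checking that its questions are worded neutrally about side. For each student I will average those two items, subtract the left-model score from the right-model score, and run a t-test of the differences against zero. Touch gets the same calculation and its own panel in the figure. If it stays high with the left model, that is no reason to distrust the control.

To claim that the two experiences come apart, I will test each student's ownership difference minus their touch difference against zero. Support for touch being wholly unaffected is limited, so I will write "unchanged" only if it passes an equivalence test with preset bounds.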